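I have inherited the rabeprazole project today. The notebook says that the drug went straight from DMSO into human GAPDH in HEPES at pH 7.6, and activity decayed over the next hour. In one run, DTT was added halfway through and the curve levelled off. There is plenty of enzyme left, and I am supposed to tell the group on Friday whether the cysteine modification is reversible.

Levelling off could just mean that DTT quenched the remaining drug. I need to see activity climb. This rabeprazole was never acidified, so I can't assume the gastric disulfide. Cysteine may have attacked benzimidazole C2, giving a thioether that DTT cannot cut, although that structure is unproven.

I'll measure activity and Ellman thiols before and after 15 minutes in 5 mM DTT, spinning, desalting and remeasuring protein each time. If neither comes back, I'll report a likely reduction-resistant adduct, once reduction in denaturant has checked for a buried disulfide.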